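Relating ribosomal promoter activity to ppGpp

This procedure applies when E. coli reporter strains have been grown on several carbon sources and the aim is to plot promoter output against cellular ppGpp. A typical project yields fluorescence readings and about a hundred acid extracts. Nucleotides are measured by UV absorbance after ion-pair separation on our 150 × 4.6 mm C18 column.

1. Spike trial extracts at the lowest expected ppGpp concentration. If the addition cannot be measured, use separate strong anion-exchange runs, since even well-kept C18 can miss basal ppGpp and pppGpp.
2. Log a ppGpp standard's area and shape initially and every tenth injection. Splitting can begin at 30–50 injections, far short of a 250-injection lifetime. Counting only the sharp portion makes the promoter seem responsive to less ppGpp than was present.
3. Verify pH 8 compatibility, then chelate every 20–25 injections. Pump 20 mL of 5% acetonitrile followed by 20–30 mL of 50 mM EDTA, pH 8.0. This is the essential maintenance, because solvents barely shift the divalent metals thought to be responsible.
4. Follow immediately with 30 mL of 5% acetonitrile, as strong organic solvent precipitates EDTA. Clean as usual and reload the pairing reagent until retention is steady.
5. Wash more often if the standard deteriorates, because this schedule is provisional. Do not judge by GTP, which can look fine while ppGpp fails.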